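This method compares anticancer drug pairs by relating their pooled targets to disease and toxicity genes on a protein interaction network. Raw shortest-path separation might be expected to place pairs flagged with interaction warnings nearer toxicity genes. For pairs dominated by kinase inhibitors and taxanes on the human STRING network, it does the opposite in most cancers: synergistic unflagged pairs lie closer than antagonistic flagged pairs to both toxicity and disease genes.

Propagation followed by enrichment separates the signals. Synergistic unflagged pairs mostly score higher on disease sets, and antagonistic flagged pairs on general toxicity and liver injury sets. Cardiotoxicity and neurotoxicity scores remain higher for synergistic unflagged pairs.

Synergistic pairs may have more numerous or more central targets, placing them near almost everything. Alternatively, the closeness may reflect real biology: kinase inhibitors and taxanes can harm the heart and nerves, and a missing warning does not establish safety.

To distinguish such groups, use enrichment:

1. Keep STRING edges scoring above 400.
2. Run a random walk from each pair's pooled targets, with restart probability 0.5.
3. Sort the non-seed probabilities and keep genes above the elbow, the point farthest from the line joining the curve's endpoints.
4. Run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.
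5. Compare normalized enrichment scores between groups within each cancer, testing both directions.

One way to classify pairs is to select discriminating sets and fit their cutoffs within training folds. Disease sets vote +1 at or above their cutoff and −1 below, and toxicity sets vote oppositely. Average within and then across categories, calling positive scores effective. Expect to miss about half of flagged synergistic pairs. Check each cancer separately, since a classifier can miss every flagged pair.

These patterns hold for mostly generic warnings in groups that also differ in synergy, and may track synergy or drug class rather than harm. Before screening for safety, or moving to other drugs or networks, score held-out flagged and unflagged pairs, matched for synergy and class, by both methods. Include random targets matched for number and degree, unrelated gene sets, and toxicity sets stripped of disease genes. Keep separation if it identifies flagged pairs reliably and enrichment does no better.

By default, use enrichment to compare groups, and follow up persistent heart or nerve signals with measured toxicity data.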